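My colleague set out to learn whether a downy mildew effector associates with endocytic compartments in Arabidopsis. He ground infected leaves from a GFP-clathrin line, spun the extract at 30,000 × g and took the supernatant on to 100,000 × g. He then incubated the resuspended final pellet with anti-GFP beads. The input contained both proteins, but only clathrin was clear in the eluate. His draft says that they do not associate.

That conclusion is premature, because he never tested the likeliest fraction. Plant clathrin lingers on early endosomes, so loaded compartments may have sedimented at 30,000 × g. Effector in his input could belong to other vesicles.

He should repeat the capture with the 30,000 × g pellet as his primary sample, resuspended without detergent, and process the faster pellet alongside it. Using equal tissue equivalents, he should compare eluted effector both in total and per unit of captured clathrin. That check matters because the preference is not established for Arabidopsis.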